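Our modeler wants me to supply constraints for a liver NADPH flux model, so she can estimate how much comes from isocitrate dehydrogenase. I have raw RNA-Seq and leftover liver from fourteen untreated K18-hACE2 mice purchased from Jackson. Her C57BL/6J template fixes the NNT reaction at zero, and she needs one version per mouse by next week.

That zero could push NADPH production onto the wrong enzymes. K18-hACE2 has SJL/J ancestry, so even a whole Jackson shipment may carry intact Nnt. I need individual genotypes before setting constraints.

I will count exact 31-base matches in raw reads to retained exon 2 and deleted exon 9, since gene totals include the deleted allele's transcripts. Clear support for both reopens the reaction. It stays shut only with ample exon 2 and no exon 9 at adequate depth. Doubtful livers get PCR for both alleles before I hand over their models.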